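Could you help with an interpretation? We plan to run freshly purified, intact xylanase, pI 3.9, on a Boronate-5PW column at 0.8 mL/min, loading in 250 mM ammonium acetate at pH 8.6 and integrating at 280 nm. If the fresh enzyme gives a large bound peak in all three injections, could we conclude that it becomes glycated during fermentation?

All three injections would share one concentrated buffer, so their agreement says nothing about its influence. A component that hugely outnumbers the sample needs only a slight side effect to leave a large mark. Sugar chemists meet this with pyridine: it is meant as the solvent, but there is so much that it attacks reactive sugars and diverts them into a by-product.

Your abundant component is ammonium acetate, though it acts on retention instead of making a new compound. At 250 mM it can hold unglycated xylanase on the column. The explanation may be that it shields the negative charges that normally keep the two apart, but that is untested. You could end up redesigning a fermentation to cure a peak made by your buffer.

So that peak alone wouldn't establish glycation. Load in 100 mM ammonium acetate (7.71 g/L), pH 8.6, with no magnesium. Compare fresh and warm-stored enzyme at several concentrations, taking fresh binding as low as you reproducibly can; about 100 mM is the floor. Use 400 mM sorbitol for full elution, and look for 162 Da additions by intact mass in whatever still binds.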